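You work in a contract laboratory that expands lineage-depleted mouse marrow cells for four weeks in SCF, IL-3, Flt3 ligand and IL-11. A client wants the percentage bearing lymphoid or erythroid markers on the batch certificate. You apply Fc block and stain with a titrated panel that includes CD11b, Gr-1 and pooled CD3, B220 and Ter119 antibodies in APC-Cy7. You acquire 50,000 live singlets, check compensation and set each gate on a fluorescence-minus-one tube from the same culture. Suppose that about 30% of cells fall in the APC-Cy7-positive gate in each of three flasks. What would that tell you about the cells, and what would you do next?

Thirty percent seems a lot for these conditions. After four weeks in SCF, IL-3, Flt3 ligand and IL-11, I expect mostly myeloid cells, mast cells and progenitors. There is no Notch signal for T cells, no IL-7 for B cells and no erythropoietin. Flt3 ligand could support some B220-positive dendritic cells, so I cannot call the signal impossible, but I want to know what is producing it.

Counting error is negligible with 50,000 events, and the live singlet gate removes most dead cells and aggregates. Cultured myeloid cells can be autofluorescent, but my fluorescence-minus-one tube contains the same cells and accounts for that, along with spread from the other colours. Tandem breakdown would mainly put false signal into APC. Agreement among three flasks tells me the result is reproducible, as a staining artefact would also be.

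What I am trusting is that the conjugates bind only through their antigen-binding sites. During staining, the cells sit in labelled protein, and whatever survives the washes is counted, however it is attached. My fluorescence-minus-one cells never meet those three conjugates, so they cannot show unwanted attachment. What in this flask might retain them despite Fc block? By four weeks mast cells may well be the main population, and their granules are rich in negatively charged molecules capable of binding proteins.

Whether that matters on a cytometer is something only trying it could tell. Limited experimental evidence suggests that mast cells do tend to pick up antibodies nonspecifically, producing dim false positives, and that heparin lessens this. I cannot say how much of my signal is affected until I see whether irrelevant antibodies reproduce it.

I would treat the 30% as likely nonspecific binding by mast cells and hold the certificate. I would restain all three flasks and gate against the full panel with matched APC-Cy7 isotypes in place of CD3, B220 and Ter119, reporting only what lies above that background. A heparin-treated isotype tube would test the explanation.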